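An evolutionary biochemist would naturally trust a mutation that appears in several reconstructions of an ancestral protein. Yet reconstructions from one sparse alignment share its gaps. All can merge separate, later gains into one ancient event, and the mutation can still work at the bench despite being misdated.

A developmental biologist similarly trusts a fluorescent reporter that overlaps with antibody staining. If the reporter retains a fragment that the antibody binds, however, both signals come from one molecule, even where it is wrongly expressed. In each case, apparently separate evidence has a single source.

**Exercise**

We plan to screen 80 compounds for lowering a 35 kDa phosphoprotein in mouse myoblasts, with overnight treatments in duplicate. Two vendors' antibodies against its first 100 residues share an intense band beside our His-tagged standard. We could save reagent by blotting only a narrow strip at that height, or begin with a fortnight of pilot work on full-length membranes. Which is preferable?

**Solution**

Both antibodies derive from one region, and whatever fools that starting material can fool everything made from it. The immunogen acts like the single alignment, while the matching bands resemble the reassuring reporter overlap. The standard, like the mutation that works, passes a test without proving identity: its tag may hold it above the native protein. A strip could therefore discard our target and rank compounds by their effect on something else.

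Choose the pilot. Antibodies with overlapping immunogens can probably share a dominant off-target at the tagged position, leaving the true protein as a dim band further down. Express tagged and untagged protein beside an empty-vector control, and obtain a C-terminal antibody. Knock the target down, verify the depletion, and compare equal loads using all three antibodies. Score every candidate, since being lower proves nothing either. Centre the strip on the band that all three show weakening and that agrees with the untagged product.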